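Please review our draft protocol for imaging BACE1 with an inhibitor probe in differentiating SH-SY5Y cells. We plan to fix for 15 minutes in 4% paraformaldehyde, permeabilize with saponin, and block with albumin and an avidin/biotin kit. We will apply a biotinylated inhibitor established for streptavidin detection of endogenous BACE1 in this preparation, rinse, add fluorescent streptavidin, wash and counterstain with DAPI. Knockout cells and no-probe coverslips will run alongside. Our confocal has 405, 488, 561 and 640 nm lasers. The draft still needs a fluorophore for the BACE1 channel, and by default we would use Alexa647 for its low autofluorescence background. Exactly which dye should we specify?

The dye must be excited by an available laser, separate cleanly from DAPI and leave probe binding undisturbed. Alexa Fluor 647 absorbs maximally near 650 nm and emits near 670 nm, so it suits the 640 nm line and has negligible overlap with the counterstain.

A bulky, charged fluorophore attached directly to an inhibitor could alter its affinity or access to the active site. Here, however, the biotinylated inhibitor binds first, and the dye arrives afterward on streptavidin. Streptavidin detection of endogenous BACE1 is already established for this probe in this preparation, which settles whether the binding site survives fixation, the biotin is accessible and the complex withstands washing.

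Differentiation can change more than BACE1 abundance. Mitochondrial content, and with it endogenous biotinylated carboxylases, may shift, as may autofluorescence. The avidin/biotin block addresses the former, while far-red detection minimizes both cellular and fixative-induced fluorescence. The no-probe coverslips will reveal any remainder, along with nonspecific sticking of the conjugate. Those coverslips cannot show the inhibitor binding to related proteases such as BACE2 or cathepsin D, but the knockout cells test that, and changing the dye would not alter it.

Finally, endogenous BACE1 may give a modest signal, and some detectors are less sensitive in the far red. Alexa Fluor 647 is nevertheless bright and routinely imaged on confocals with this laser set. Moving to 488 or 561 nm would generally raise the cellular background, and nothing in the protocol calls for that trade.

The default carries no appreciable risk that the existing controls leave uncovered. The protocol should specify Alexa Fluor 647-conjugated streptavidin, excited at 640 nm, and proceed as drafted.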